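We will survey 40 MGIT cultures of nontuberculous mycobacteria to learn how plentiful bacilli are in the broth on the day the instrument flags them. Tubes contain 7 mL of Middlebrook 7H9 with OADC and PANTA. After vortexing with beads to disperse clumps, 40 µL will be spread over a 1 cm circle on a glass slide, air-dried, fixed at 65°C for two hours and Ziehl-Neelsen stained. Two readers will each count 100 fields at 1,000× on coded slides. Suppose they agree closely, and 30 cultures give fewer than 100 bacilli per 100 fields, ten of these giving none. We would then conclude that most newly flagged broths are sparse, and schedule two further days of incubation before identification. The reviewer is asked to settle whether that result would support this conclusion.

Your conclusion depends on the bacilli seen representing the bacilli pipetted. Assuming a typical field diameter of 0.2 mm, 100 fields cover 4% of the circle, or 1.6 µL of broth. A count of 100 then means about 60,000 bacilli per mL, and zero suggests no more than about 2,000, provided they are evenly spread and all remain visible. The sampled volume is therefore adequate, but ten blanks from tubes consuming enough oxygen to flag would deserve suspicion.

In the tube, bacilli could settle or stay clumped. Bead vortexing addresses that reasonably well. On the slide, drying can concentrate them at the rim, which adds sampling error but leaves them there to be found. Some rapid growers decolorize readily, although they should then appear as blue rods.

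Between drying and reading, however, the film is flooded with stain, rinsed, treated with acid alcohol, counterstained and rinsed again. Anything poorly attached goes down the sink. Broth lacks the mucus that anchors a sputum smear, mycobacteria are waxy, and you specify no adhesive or coated slide. The albumin in OADC and two hours of heating may help, but neither guarantees quantitative retention. A dense broth that shed most of its film would look just like a sparse one. Coding and close agreement cannot separate these cases, since both readers see only what stayed on the glass.

I am confident that the result would not by itself support your conclusion or the two-day delay. Wash-off is a risk that has not been demonstrated here, and some broths may truly be sparse. Before the survey, count several newly flagged, dispersed broths in a counting chamber under phase contrast, with appropriate containment and no washing, and compare bacilli per mL with their paired smears, including low or blank ones. Keep the present identification schedule in the meantime.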